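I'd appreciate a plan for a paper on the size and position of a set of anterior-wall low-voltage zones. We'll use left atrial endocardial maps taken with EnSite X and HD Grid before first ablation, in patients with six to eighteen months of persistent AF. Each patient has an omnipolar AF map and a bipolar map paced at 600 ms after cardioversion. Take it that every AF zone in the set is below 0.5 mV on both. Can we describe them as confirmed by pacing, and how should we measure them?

Yes, you can, and your two maps are sufficient. A slow reference causes trouble when an AF zone disappears on it and is written off as artefact, since such zones usually return at 250 ms. All of yours remain low at 600 ms. That makes them fixed zones, and a faster map would not alter the classification.

I would run the ordinary comparison as follows.

1. Put each patient's two maps on a common left atrial geometry. Cut away the pulmonary veins and mitral annulus identically, so that percentages from the two maps share a denominator.
2. Write down your anatomical definition of the anterior wall and your rule for tracing a zone's edge. Use the same interpolation settings for everyone.
3. Link each AF point to the closest paced point, provided that it lies less than 3 mm away. Measure that distance along the wall.
4. Trace each zone at the 0.5 mV boundary, first on the AF map and then on the paced map.
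5. Measure both outlines in square centimetres. Divide each by the retained atrial surface area and multiply by 100 to express it as a percentage.
6. Measure the area common to the two outlines and divide it by the AF area. This tells readers how much of each zone the maps share.
7. Record where each zone lies relative to consistent landmarks, such as the appendage base and the right superior vein ostium. Use the linked points to give its median voltage on each map.
8. Summarise size and position by patient, so that someone with several zones does not carry extra weight. Keep the AF and paced measurements in separate columns.

In the methods, explain how you chose the set, and give the catheter, pacing site, cycle length and threshold. Then report these as fixed low-voltage zones, identified in AF and confirmed by bipolar mapping at 600 ms.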